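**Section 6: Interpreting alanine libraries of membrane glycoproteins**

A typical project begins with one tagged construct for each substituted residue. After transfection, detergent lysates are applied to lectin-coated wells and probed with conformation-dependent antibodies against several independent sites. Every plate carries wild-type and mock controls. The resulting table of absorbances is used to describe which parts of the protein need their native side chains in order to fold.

1. **Plan for both ELISA and flow cytometry of fixed, permeabilized cells.** Antigen presentation can strongly change how many mutants appear misfolded, so lysate binding alone cannot establish tolerance.
2. **Carry ELISA-positive mutants into the cell assay.** Any overlooked defects lie among them. A subset must include buried and conserved residues.
3. **Work within each assay's linear range.** Saturation hides partial losses. Aim for wild-type staining above five times background.
4. **Normalize as 100 × (mutant − mock)/(wild type − mock).** Leave out constructs below about 40% expression, whose weak binding is ambiguous.
5. **Apply one rule throughout.** Suspect global misfolding when all conformational antibodies read below 50%. Changing the rule would confound the comparison.
6. **Tabulate by residue and region.** Distinguish retention in both assays, impairment in both, and format dependence, because disagreement may cluster locally.
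7. **Repeat conflicting measurements and assay trafficking or function.** Cells are not ground truth, and functional loss alone does not prove misfolding.

Large gaps are documented only narrowly, and formats often agree. Measure the difference for each protein instead of applying a correction factor.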